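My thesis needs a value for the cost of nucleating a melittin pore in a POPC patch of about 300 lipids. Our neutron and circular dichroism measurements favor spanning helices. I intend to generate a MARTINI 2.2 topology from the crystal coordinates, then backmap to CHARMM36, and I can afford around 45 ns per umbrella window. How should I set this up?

Start with a continuous helix, using 60° proper dihedrals and 400 kJ/mol force constants throughout the backbone, ends included. Prepare the crystal-derived kinked assignment identically, and compute both profiles with three independent replicas apiece. Expect the kinked value to be roughly 25 kJ/mol higher in your membrane. Windows this short keep their starting structures, yet both curves look converged. Different labs get different results, so your own comparison matters, and the lower number is not automatically right. Quote the helix if they match within replica error, and otherwise put both in your thesis.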